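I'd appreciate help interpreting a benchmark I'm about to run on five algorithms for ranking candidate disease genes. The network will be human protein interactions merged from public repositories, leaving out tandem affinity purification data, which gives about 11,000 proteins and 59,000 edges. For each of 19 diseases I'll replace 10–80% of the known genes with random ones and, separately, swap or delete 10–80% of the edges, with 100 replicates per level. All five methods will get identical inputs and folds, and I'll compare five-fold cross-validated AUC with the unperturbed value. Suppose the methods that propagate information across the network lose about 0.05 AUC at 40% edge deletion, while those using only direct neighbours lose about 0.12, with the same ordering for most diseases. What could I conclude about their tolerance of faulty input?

With identical inputs and folds, 100 replicates per level and a consistent ordering across most diseases, the gap is unlikely to be sampling noise.

Could it be peculiar to your merged network? That would require some unusual feature favouring propagation, but your network is a broad compilation averaging about eleven partners per protein, and the result has a straightforward explanation. A direct-neighbour method loses its evidence when the one or two edges linking a candidate to known genes disappear, whereas propagation can use surviving indirect paths. Other human interactomes also contain many such alternative paths, so I would expect a different compilation to shift the exact losses without reversing their order.

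You could conclude that the propagation methods tolerate missing interactions better in this kind of network, losing less than half as much AUC at 40% deletion. Your edge-swapping and gene-replacement series will show whether that advantage extends to false interactions and incorrect disease genes.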